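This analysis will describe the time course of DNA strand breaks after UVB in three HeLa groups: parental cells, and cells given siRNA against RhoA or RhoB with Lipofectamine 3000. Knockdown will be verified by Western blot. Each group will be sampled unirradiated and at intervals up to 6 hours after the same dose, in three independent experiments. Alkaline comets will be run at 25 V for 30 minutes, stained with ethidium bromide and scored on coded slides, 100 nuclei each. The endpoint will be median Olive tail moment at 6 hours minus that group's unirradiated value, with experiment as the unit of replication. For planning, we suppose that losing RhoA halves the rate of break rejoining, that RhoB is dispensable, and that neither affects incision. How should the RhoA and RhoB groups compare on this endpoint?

The parental cells receive neither lipid nor RNA, so any stress from transfection could look like a knockdown effect when they are the reference. To distort the comparison of RhoA with RhoB, however, that stress would have to differ substantially between two groups given the same reagent and handling. Subtracting each group's unirradiated value removes background breakage, and any general slowing of repair would apply to both. Transfection is therefore unlikely to change their order.

UVB produces few direct breaks, and the alkaline comet signal comes mainly from nucleotide excision repair intermediates that have been cut but not yet sealed. With incision unchanged, both groups open breaks at the same rate, but each break lasts about twice as long without RhoA. HeLa cells will still be excising cyclobutane dimers at 6 hours, so this difference should remain visible.

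The RhoA group should have the larger baseline-corrected tail moment, with the RhoB group lower and close to parental cells. The ratio need not be exactly two, since it depends on the time course and the assay's linearity.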